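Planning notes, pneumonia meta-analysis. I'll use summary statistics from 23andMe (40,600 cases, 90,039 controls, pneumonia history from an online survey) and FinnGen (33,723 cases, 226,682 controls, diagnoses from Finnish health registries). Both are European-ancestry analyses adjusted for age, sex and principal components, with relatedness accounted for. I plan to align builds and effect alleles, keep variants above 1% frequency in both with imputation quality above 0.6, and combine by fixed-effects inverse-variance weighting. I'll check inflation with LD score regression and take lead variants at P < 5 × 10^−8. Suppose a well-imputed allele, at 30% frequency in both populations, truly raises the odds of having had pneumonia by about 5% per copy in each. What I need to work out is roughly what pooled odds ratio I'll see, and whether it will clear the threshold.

Inverse-variance weighting averages the log odds ratios according to their precision. For a well-imputed allele, each variance is roughly (1/cases + 1/controls) divided by 2p(1 − p), which is 0.42 here. That gives standard errors of about 0.0092 for 23andMe and 0.0090 for FinnGen, so the weights are nearly equal and the pooled standard error is about 0.0064.

Survey answers and registry diagnoses could capture somewhat different illnesses, but that would alter this calculation only if it made the allele's effect differ between cohorts. Here the effect is 5% in each, so there is nothing incompatible to average, and neither cohort dominates.

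The expected log odds ratio is 0.049, giving z of about 7.6 against the required 5.45. I should see a pooled odds ratio near 1.05, with a 95% interval of roughly 1.037 to 1.063 and P of the order of 10^−13 to 10^−14. Power is roughly 98%, so the allele should clear the threshold comfortably, although either cohort alone would be borderline.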